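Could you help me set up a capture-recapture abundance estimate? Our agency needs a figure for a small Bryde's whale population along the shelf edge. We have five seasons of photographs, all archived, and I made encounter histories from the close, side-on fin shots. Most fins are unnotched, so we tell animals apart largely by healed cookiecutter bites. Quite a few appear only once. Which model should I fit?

Rematch from the full archive before fitting any model. Bite scars are hollows that can read better obliquely, so your side-on selection may have omitted the frames that link encounters. Some whales seen once could be duplicate identities, which would inflate the estimate.

Recover everything showing readable detail, however distant, angled or partial, including clear pictures of unmarked whales. For each animal, keep the best view of each body region from each side and angle. Grade body images on focus and contrast alone, and let angle and fin visibility affect only a separate fin grade. Have two examiners agree on every match, requiring one conspicuous feature and, for plain fins, multiple body marks. Compare identities with genotypes if you have any.

The gain from oblique frames has not been measured, so count the confirmed matches they add for you.

Then merge duplicates and draw a separate subset for estimation, applying consistent quality criteria regardless of how well marked each whale is. Otherwise, heavily scarred animals will be captured more readily. Choose your model using those rebuilt histories.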